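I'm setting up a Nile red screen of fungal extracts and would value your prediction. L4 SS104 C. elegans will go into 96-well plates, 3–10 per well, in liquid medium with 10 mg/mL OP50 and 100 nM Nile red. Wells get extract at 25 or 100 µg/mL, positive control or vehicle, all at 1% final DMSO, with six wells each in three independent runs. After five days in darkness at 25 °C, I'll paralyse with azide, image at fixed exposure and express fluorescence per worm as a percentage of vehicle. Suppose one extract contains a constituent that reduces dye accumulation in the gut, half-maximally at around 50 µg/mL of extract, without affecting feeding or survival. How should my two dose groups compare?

The two doses lie twofold either side of the half-maximal concentration. With a simple saturating response, 25 µg/mL gives 25/75, or one third, of the maximal reduction, and 100 µg/mL gives 100/150, or two thirds. To overturn that order, an artefact would have to be large and depend on extract dose.

One candidate is partitioning. Nile red binds to plastic and to the dense OP50 suspension, and a lipophilic constituent may do the same. However, the plastic, bacteria and 1% DMSO are matched across wells, and even the higher dose adds only about one hundredth of the bacterial mass, so it is unlikely to create a major new dye reservoir. Loss of the constituent to binding or bacterial metabolism could weaken both responses, but should preserve their order.

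Fungal pigments could also add red fluorescence, particularly at the higher dose. To erase the predicted gap, the extra emission would have to equal roughly a third of the vehicle signal. Nothing given suggests such a pigment, and dye-free wells would readily check any hit.

Azide depletes ATP and can disturb the acidic gut granules that hold Nile red, but brief, equal exposure should affect the groups similarly. The remaining conditions are helpful: darkness limits bleaching, 25 °C keeps SS104 from producing appreciable progeny, and the food is ample for 3–10 worms.

Both groups should therefore be dimmer than vehicle, with 100 µg/mL clearly dimmer than 25 µg/mL. Rough estimates are 65–70% of vehicle at the lower dose and 30–35% at the higher, assuming a Hill slope near one and a fully suppressible signal. A residual signal would raise both values and narrow the gap. The result would show reduced dye accumulation, mainly in lysosome-related organelles, and any claim about fat stores would need a separate lipid measurement.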